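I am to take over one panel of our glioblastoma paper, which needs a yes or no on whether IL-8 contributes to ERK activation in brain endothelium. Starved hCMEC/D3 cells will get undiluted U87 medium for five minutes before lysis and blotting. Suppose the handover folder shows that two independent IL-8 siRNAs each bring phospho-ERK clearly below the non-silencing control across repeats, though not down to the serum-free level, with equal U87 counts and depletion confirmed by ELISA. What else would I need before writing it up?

My first thought is the strength of the medium. U87 medium activates ERK in these cells even at 1:50, so a real contribution might go unseen when it is applied straight. If the knockdown and control bands looked alike, I would have to compare both media at 1:20 as well before calling the result negative.

But in this case the bands already separate with undiluted medium, and the panel asks only whether IL-8 contributes. Nothing that I need to see is being hidden, so I can keep the ordinary design.

The usual controls are covered too. Agreement between two siRNAs argues against an off-target effect, the ELISA shows that the protein fell, and the counts show that the media came from equal numbers of cells. The signal remaining above baseline is no obstacle, as I am not claiming that IL-8 accounts for everything.

I will normalise phospho-ERK to total ERK, plot each repeat beside the serum-free baseline and state in the legend that the medium was undiluted. Then I will write that IL-8 contributes.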